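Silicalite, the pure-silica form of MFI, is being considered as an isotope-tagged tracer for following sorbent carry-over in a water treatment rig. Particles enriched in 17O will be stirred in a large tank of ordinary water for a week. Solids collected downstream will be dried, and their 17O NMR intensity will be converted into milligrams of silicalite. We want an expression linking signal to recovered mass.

Signal is proportional to mass times isotope fraction, x. Water breaks and re-forms Si–O–Si bonds despite hydrophobicity and undetectable silanols, while diffraction and 29Si spectra may barely change. If a fraction f of the oxygen is replaced, then

x = (1 − f)x0 + f·xw,

where x0 is the starting fraction and xw is the water's. With xw nearly zero, true mass equals apparent mass divided by 1 − f. A week's stirring gives f of roughly 0.1–0.5 across frameworks, so expect to undercount MFI by about a third. Preparations vary, so calibrate with weighed tracer stirred and dried identically.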